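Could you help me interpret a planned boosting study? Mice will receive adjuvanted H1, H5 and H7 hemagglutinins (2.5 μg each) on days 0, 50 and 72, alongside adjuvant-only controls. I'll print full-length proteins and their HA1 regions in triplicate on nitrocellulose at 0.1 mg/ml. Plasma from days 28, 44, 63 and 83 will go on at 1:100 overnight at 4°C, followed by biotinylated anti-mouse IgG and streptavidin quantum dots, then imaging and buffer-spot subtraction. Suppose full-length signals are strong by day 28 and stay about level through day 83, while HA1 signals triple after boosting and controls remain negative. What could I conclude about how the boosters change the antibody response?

The detail that stands out is that HA1 signals triple while full-length signals stay flat, even though full-length hemagglutinin contains HA1. Most of those extra antibodies should bind both spots, so why does only one respond?

The likeliest explanation is that the full-length spots are already near their ceiling. Adjuvanted hemagglutinin can readily give titres in the tens of thousands, so an overnight incubation at 1:100 could fill most available sites by day 28. Even a tenfold rise might then barely register, while the HA1 spots still have room to brighten. A true plateau with a shift towards HA1 is possible, but one dilution cannot distinguish it from saturation. Triplicates, buffer subtraction and negative controls won't separate them either.

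You could conclude that immunization induces specific IgG and that HA1 binding increases after boosting, through greater antibody concentration, affinity or both. You could not conclude that the total response has levelled off, that boosters redirect it towards the head, or that HA1 antibody has risen exactly threefold. Attributing the rise strictly to boosting would also take a prime-only group.

Run serial dilutions of each bleed, from 1:100 to roughly 1:1,000,000, with imaging exposures below detector saturation, and compare midpoint titres. If the full-length curves shift to higher dilutions after boosting, the plateau came from the assay. If HA1 titres rise more than full-length titres, you have evidence for a shift towards HA1.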